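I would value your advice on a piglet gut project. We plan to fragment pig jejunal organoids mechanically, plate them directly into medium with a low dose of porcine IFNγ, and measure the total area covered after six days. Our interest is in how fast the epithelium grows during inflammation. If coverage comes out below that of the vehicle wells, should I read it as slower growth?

Final coverage reflects both how many fragments establish and how much each then grows, and treating at plating mixes the two. In mechanically passaged mouse small-intestinal organoids, an otherwise tolerated IFNγ dose can reduce establishment when given immediately. That is a risk for pig cultures too, though neither the sensitivity nor the 90-minute wait that works in mouse cultures can be assumed.

Plate without cytokine, add IFNγ or vehicle after a fixed 24 hours as an inexpensive precaution, and record organoid number and size separately. Judge growth from that design instead.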